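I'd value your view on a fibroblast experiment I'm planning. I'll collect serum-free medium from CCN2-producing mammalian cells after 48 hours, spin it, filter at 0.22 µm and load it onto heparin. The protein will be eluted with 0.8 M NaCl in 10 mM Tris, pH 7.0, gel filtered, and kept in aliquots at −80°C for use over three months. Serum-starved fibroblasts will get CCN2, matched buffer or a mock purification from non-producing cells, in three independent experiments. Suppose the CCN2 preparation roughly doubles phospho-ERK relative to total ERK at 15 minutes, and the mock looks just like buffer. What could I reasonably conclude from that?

I start from what phospho-ERK responds to, which is almost any growth factor, as well as osmotic shifts and the disturbance of dosing starved cells. Fifteen minutes suits a receptor-driven response, but the signal doesn't identify the ligand.

Could salt do it? If gel filtration left the protein in 0.8 M NaCl, a hundredfold dilution would add only about 8 mM. The matched buffer also reproduces both the salt and the handling, so I can dismiss that.

My more serious thought is that heparin collects other secreted growth factors, and roughly a nanogram per ml of a potent one could double phospho-ERK while being invisible on a gel. But if CCN2 were inert and ordinary host proteins were responsible, I'd expect the mock to be active too. It isn't. Provided it comes from the same parental line, with equivalent medium volumes and the same fractions, that is good evidence against this explanation. Serum-free collection and gel filtration reduce the opportunity further.

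What the mock can't reproduce is a factor induced by CCN2 production or carried on CCN2 itself. An induced factor would have to be substantially more abundant in the producer medium and follow CCN2 through both columns. A bound one would have to stay attached in 0.8 M salt and remain active. Neither is impossible, but nothing here points to them, so I regard them as limits on a mechanistic claim.

I would conclude that your CCN2 preparation causes a roughly twofold rise in ERK phosphorylation at 15 minutes, that buffer and general purification background don't account for it, and that CCN2 is the likeliest cause. That holds for this dose and these fibroblasts, without identifying a receptor or implying proliferation or fibrosis. To strengthen the attribution later, I'd show that CCN2 immunodepletion removes the activity while control IgG does not.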